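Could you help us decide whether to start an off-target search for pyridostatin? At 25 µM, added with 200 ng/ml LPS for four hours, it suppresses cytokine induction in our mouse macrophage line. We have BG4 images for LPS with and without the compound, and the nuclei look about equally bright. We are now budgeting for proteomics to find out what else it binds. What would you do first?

Hold the proteomics order until you have stained cells that never saw LPS. Your images would look the same whether the compound failed to stabilize G-quadruplexes or LPS erased the increase in signal. The latter can happen during co-treatment even though cytokines remain suppressed.

Give unstimulated macrophages 25 µM pyridostatin or vehicle for four hours, on three independent occasions. Each time, measure nuclear BG4 and express the drug mean as a multiple of the vehicle mean. Run your original pair alongside them.

If the drug alone repeatedly gives a value greater than one, it stabilizes quadruplexes at your working dose, and the flat images no longer justify an off-target search by themselves. Other targets remain possible, because staining cannot establish why cytokines fall. If the drug alone also does nothing, verify the stock and the antibody before spending more.

Simply moving the same two samples to flow cytometry or a pull-down may reproduce the loss. Its cause is unknown and the supporting evidence is limited, which is why your own four-condition comparison should guide the budget.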